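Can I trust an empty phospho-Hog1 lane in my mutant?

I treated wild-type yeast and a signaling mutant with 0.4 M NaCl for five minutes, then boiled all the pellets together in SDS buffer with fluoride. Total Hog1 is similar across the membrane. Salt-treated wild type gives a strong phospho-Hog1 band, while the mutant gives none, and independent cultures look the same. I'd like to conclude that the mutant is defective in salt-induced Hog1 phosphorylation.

Yes, that is the right reading. Extraction becomes a suspect when cells heated in SDS show total protein but no cellular sample shows the phosphosite. Some phospho-signals can be lost that way despite inhibitors, and unheated glass-bead lysis of the same culture is then the check to run.

Your wild-type cells went through the same boiling and gave a strong band. This site therefore survives your preparation, and you have no reason to change lysis methods.

Quantify as usual. Use unsaturated exposures, subtract local background, and divide phospho-Hog1 by total Hog1 in each lane. Normalize to treated wild type on the same blot and show the independent cultures individually. Those ratios are relative signals, so don't present them as the percentage of Hog1 phosphorylated. Describe the mutant as below detection rather than zero.

Your conclusion applies to this dose and time. A time course would distinguish a delayed response from a missing one, and restoring the wild-type gene would tie the defect to your mutation.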